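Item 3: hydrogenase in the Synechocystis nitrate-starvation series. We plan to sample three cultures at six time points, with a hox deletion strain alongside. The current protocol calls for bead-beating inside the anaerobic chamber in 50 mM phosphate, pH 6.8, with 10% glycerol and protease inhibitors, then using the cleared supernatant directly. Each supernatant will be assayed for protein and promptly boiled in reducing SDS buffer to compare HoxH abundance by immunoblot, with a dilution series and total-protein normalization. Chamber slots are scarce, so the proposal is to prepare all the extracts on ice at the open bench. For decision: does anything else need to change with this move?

Oxygen inactivates the Synechocystis hydrogenase at its nickel-iron site, so the chamber would matter if these extracts were destined for an activity assay. Here they are boiled in reducing SDS, and the antibody sees denatured HoxH. Active and oxygen-inactivated enzyme contribute the same polypeptide to that band.

I can imagine air changing how much HoxH reaches the gel, through oxidative crosslinking or degradation of a destabilized complex. But the reducing buffer reverses disulfides, while ice, protease inhibitors and prompt boiling leave little opportunity for proteolysis. There is no purification during which the complex must hold together, and a subunit released from its partners still counts. Heating during bead-beating is a consideration in either location, and cooling is, if anything, easier at the bench.

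The cleared supernatant isn't necessarily all the cellular HoxH, since some hydrogenase associates with thylakoids. However, the buffer and clearing spin are unchanged, and I see no particular reason for brief, cold air exposure to drive the protein into the pellet. Every extract will also be made at the bench, so preparation atmosphere won't be confounded with time point.

The cells themselves will differ across the series. Nitrate-starved cells accumulate glycogen and degrade their phycobilisomes, so a microgram of late protein has a different composition from a microgram of early protein. The result is thus HoxH as a share of extracted protein, which need not track HoxH per cell. That was equally true inside the chamber and is simply what the chosen normalization measures. Differences in overall extraction yield are handled by the protein assay, the dilution series establishes the usable signal range, and the deletion strain identifies the right band. Three cultures will show the biological scatter.

Nothing in this measurement depends on keeping the enzyme catalytically competent, so a chamber-versus-bench comparison would spend scarce slots with little prospect of altering the decision. I would move all the extractions to the open bench, on ice, and leave the rest of the protocol as written.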